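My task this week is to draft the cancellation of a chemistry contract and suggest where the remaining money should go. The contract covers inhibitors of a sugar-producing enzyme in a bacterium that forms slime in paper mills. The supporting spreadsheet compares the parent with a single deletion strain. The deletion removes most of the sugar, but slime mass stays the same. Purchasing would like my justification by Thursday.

I cannot justify canceling yet. A paralog could control slime while adding almost nothing to the sugar pool, much as Acinetobacter baumannii relies on PPK1A for biofilm but on PPK1B for bulk polyphosphate. I will search our genome by protein similarity, request a mutant of each copy, and have slime measured even where sugar is normal. If the single mutants all make slime, we need a combined mutant. Evidence across laboratories is inconsistent, so I will rely on that check. The money should move only after every copy is accounted for.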